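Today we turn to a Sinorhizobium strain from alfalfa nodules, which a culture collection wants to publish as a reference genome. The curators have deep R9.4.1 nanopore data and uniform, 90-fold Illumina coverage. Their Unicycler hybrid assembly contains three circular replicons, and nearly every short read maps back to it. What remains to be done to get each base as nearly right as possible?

Most people would polish with short reads alone, but that leaves dozens of mistakes, probably because those reads cannot tell repeat copies apart. Instead, give the assembly one pass of medaka, with the model matched to the basecaller, followed by four passes of NextPolish. Halfway through, you may have a couple of thousand errors, so never stop there. These are mainly homopolymer slips, which short reads easily mend, and typically only a few errors survive. The gain is unconfirmed for rhizobia, so finish both ways and examine disagreements against both kinds of reads.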